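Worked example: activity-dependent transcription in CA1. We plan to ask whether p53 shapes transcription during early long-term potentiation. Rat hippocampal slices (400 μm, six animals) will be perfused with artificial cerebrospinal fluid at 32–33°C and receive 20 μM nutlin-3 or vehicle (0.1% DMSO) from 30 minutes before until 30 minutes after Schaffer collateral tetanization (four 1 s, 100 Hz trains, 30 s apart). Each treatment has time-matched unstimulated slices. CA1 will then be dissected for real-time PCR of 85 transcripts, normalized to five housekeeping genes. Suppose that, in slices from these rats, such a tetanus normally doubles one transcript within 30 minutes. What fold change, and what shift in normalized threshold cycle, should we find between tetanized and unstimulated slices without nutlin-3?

We should find about a twofold increase, with a normalized threshold cycle about one cycle lower in tetanized slices than in unstimulated slices.

At close to 100% amplification efficiency, the product doubles each cycle, so twice as much starting template reaches the threshold one cycle earlier. For each sample, ΔCt is the transcript's Ct minus the mean Ct of the five housekeeping genes. If ΔCt were 6.0 in unstimulated slices, it would be about 5.0 after tetanization. Thus ΔΔCt = −1, and the fold change is 2^(−ΔΔCt) = 2.

The slices without nutlin-3 still spend an hour in DMSO, so could the solvent change the normal response? It would have to alter the induction of potentiation or the resulting transcription appreciably. At 0.1%, roughly 14 mM, DMSO is a routine slice vehicle that leaves potentiation essentially intact, and four 100 Hz trains are a strong stimulus, well above the induction threshold. The unstimulated slices also receive the same DMSO for the same time, so any small effect on baseline expression largely cancels in the ratio. There is no reason to adjust the prediction.

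Individual animals will scatter around these values, but across the six rats the vehicle comparison should give **a fold change of about 2 and a ΔΔCt of about −1**.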